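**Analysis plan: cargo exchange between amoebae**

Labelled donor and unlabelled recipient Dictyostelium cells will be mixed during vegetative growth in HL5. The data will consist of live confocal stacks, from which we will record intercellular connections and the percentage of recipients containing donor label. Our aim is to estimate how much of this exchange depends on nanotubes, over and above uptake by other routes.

**Reference condition.** Background will be measured in 50 µM cytochalasin D. Latrunculins are unsuitable because tubes in this organism can outlast F-actin disruption, perhaps supported by microtubules. Tubes form in 5 µM latrunculin A, and an increase of about 25-fold is expected in 10 µM latrunculin B. Such a background could hide real transfer.

**Validation.** Because the evidence for these treatments is narrow, we will run vehicle, cytochalasin D, 10 µM latrunculin B and the combination, each at 0.35% DMSO. Cells will be imaged alive, still in drug, after 20–60 minutes at 22 °C. We will score about 1,000 cells per arm across three independent experiments, calculating 100 × tubes / cells and 100 × connected cells / cells.

**Acceptance rule.** Untreated tubes are scarce, so a zero alone is insufficient. We require abundant tubes under latrunculin B and essentially none in either cytochalasin arm. Zero counts among N cells will carry an approximate 95% upper bound of 300/N per 100 cells, assuming independence.

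**Estimate.** Cytochalasin-sensitive transfer equals transfer in vehicle minus transfer in cytochalasin D. Since engulfment and motility may also decline, attribution to nanotubes will require movies of cargo crossing them.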